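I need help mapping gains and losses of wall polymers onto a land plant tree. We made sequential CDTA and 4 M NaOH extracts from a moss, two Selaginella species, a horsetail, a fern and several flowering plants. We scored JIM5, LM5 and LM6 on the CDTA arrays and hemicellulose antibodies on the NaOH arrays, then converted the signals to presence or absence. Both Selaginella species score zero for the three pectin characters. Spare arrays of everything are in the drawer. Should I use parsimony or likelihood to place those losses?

Rescore those zeros before fitting either model, because both would turn an extraction difference into an evolutionary loss. Spikemosses release their pectin epitopes chiefly in NaOH, where you have not looked.

1. Probe the spare NaOH arrays with JIM5, LM5 and LM6, starting with Selaginella. Keep JIM5 despite the ester removal, since it can still recognize homogalacturonan after 4 M NaOH. Add LM19 to catch unesterified homogalacturonan that JIM5 might miss.
2. Cover both extracts for the other taxa. Galactan and arabinan can also peak in alkali in a grass and, on thinner evidence, a horsetail.
3. Confirm surprising positives with increasing doses of an enzyme specific to that polymer, alongside buffer controls. Real signals should fade.
4. Score an epitope as present if either extract contains it. Leave double negatives as unknown until you have immunolabeled sections and measured sugars in the starting walls, extracts and residue.

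Then run likelihood on the corrected matrix, with parsimony as a sensitivity check. There may be no Selaginella losses left to place.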